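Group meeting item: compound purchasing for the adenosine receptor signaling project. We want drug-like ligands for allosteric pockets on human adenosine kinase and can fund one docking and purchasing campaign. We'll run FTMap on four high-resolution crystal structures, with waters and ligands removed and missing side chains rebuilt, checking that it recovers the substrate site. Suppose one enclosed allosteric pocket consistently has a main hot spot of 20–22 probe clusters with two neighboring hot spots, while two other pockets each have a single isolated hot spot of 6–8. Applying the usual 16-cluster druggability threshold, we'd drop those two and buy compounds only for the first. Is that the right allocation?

The 16-cluster threshold is meant to identify sites that can bind conventional drug-like molecules, with a strong main hot spot and others close enough for one ligand to reach. That matches the goal here. Adenosine kinase is a soluble enzyme, the structures are well resolved, and the favored pocket is enclosed, so I'm not stretching the method to a membrane surface or a flat interface requiring macrocycles.

My first concern is that FTMap distributes a limited number of probe clusters over the protein. The adenosine and ATP sites could draw probes away and make the allosteric pockets look weaker. But the first pocket reaches 20 to 22 despite that competition. The other two are far below the threshold and lack neighboring hot spots, so even somewhat higher scores would leave them poorer candidates for building affinity.

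Conformation is the next issue, since adenosine kinase moves its lid substantially on binding substrate. A weak pocket might open in a state these crystals miss. I can't exclude that, but it gives me no structure to dock against, whereas the strong pocket persists across four. That consistency also makes an accident of side-chain rebuilding unlikely. Removing waters and ligands is normal preparation, and recovering the substrate site is a sensible check that the mapping works.

A good binding pocket might still fail to regulate catalysis. That uncertainty applies to all three, however, and the purchased compounds are how it gets tested. Splitting a single budget would reduce coverage of the only pocket with good evidence of drug-like binding.

Yes, I would put the whole campaign into the first pocket. I am fairly confident that this is the best allocation, with the other two set aside as poor prospects in the available conformations.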